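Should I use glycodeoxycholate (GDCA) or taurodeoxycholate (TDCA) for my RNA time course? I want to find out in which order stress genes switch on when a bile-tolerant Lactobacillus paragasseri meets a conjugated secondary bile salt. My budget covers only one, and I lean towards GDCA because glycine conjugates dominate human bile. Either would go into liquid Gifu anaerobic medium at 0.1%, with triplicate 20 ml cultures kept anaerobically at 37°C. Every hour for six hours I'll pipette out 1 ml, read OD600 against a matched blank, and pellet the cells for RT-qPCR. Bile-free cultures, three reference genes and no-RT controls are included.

The predominance of glycine conjugates in human bile favours GDCA for relevance, but either salt meets your aim of studying a conjugated secondary bile salt. What matters more for ordering genes is whether the exposure stays reasonably steady for six hours. Lactobacilli ferment the sugar in Gifu medium to lactic acid, so the pH is likely to fall as you sample. GDCA becomes increasingly protonated and poorly soluble as the pH approaches 5, whereas the sulfonate group of TDCA remains ionised throughout any pH your cultures will reach.

Bile salt hydrolase adds a second route to trouble. It is common in L. paragasseri and its relatives, and many lactobacillus enzymes prefer glycine conjugates. It releases deoxycholic acid, which is more toxic and precipitates under even mildly acidic conditions. With GDCA, you therefore risk a culture that clouds with solid bile acid while the dissolved stressor changes. The precipitate would inflate OD600, make pipetted samples uneven and spin down with the cells. A late gene might then be responding to a new chemical exposure, although it would look like a later step in one response.

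Your controls would not resolve that. An uninoculated blank neither acidifies nor deconjugates, so it would stay clear, and the bile-free cultures cannot reproduce an interaction between acid and bile. Reference genes and no-RT controls protect the expression measurement without establishing what the cells experienced. Removing six or seven millilitres from twenty is a minor concern, as the controls are sampled identically. TDCA avoids acid precipitation of the intact salt, although some strains hydrolyse it too, so it reduces the risk without abolishing it.

Buy TDCA. Before spending on RT-qPCR, run one six-hour culture and examine hourly whole-culture extracts for free deoxycholate by thin-layer chromatography. If little appears, keep your schedule. If it accumulates, move your sampling points into the interval before substantial conversion, where the order of induction can be attributed to the conjugated salt.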